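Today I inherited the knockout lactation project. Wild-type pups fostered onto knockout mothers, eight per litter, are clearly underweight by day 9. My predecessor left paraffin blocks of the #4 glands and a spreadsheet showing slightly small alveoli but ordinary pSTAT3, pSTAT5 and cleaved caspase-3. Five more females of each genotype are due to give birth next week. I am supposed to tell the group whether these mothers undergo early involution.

A quick "no" would turn a finding about one gland into a verdict on the whole mother. Her #3 glands could be badly regressed while #4 gives exactly these readings. Cutting more sections from the old blocks will not help.

The new dams must each supply both #3 and #4 as primary samples. I'll track pup losses and suckled teats, then photograph all five pairs on day 9 before dissecting. Each gland gets its own weight and label, however shrivelled. Left goes into fixative and right into liquid nitrogen, unless they look different, in which case I'll split each.

Both positions need alveolar abundance, nuclei per area, β-casein and the three existing markers. Involution means fewer alveoli together with more pSTAT3, more cleaved caspase-3 and less pSTAT5. I'll compare genotypes at each site, then compare each dam's #3 minus #4 value between genotypes before claiming anything regional.

With only one line as precedent, I shouldn't assume #3 will be affected. If it is, I'll consult the suckling log and examine virgin and late-pregnant #3 glands for a developmental defect.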